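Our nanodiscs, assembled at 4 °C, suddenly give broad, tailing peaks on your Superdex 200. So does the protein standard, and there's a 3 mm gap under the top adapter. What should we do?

The bed has almost certainly settled or compressed. The gap acts as a mixing chamber that smears every injection, and since the standard tails too, there's no reason to change your nanodisc assembly. Lowering the adapter often cures it.

1. Stop running samples and inspect the bed for cracks, air or discolouration. Keep the discs at 4 °C meanwhile.
2. Run degassed buffer or water at a modest flow until the bed height is steady. Stop the pump, release the adapter lock and lower the adapter until it just touches the bed, following the manual so that displaced liquid can escape. Relock it and reconnect drop to drop.
3. Run two column volumes, and readjust if a small gap reappears.
4. Inject 100 µL of 2% acetone on a 10/300 column, monitoring at 280 nm. Look for asymmetry of roughly 0.8 to 1.5 and a plate count near the specification, then confirm with the protein standard.
5. If pressure is higher than it used to be, or proteins still tail, replace the top filter and clean with one column volume of 0.5 M NaOH at low flow, followed promptly by water and buffer. Lipid deposits may also need 30% isopropanol, run slowly with water before and after.

If the bed is cracked, keeps sinking or still gives a poor acetone peak, replace the column, or repack it if it was packed in house. A borrowed Superdex 200 or Superose 6 will keep you going.

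The usual cause is excess pressure, from a clogged filter or from running cold at room temperature flow rates. Buffer is considerably more viscous at 4 °C, so roughly halve the flow if the column runs cold, and go slower still with glycerol or 20% ethanol. Set the pressure alarm to the column's limit and spin samples before loading.

Your affected preps are probably fine. Pool and concentrate their fractions, and rerun them once the standard looks sharp.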